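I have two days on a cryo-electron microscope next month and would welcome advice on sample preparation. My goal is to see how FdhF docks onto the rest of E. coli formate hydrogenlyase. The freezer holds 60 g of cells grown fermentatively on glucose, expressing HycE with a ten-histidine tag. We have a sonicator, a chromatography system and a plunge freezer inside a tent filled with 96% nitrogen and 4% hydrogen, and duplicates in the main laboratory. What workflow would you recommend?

Use the equipment in the main laboratory, and stay in air from cell breakage until the grids are frozen. The tent is tempting because it protects the metal centres, but enzyme purified under hydrogen loses essentially all its FdhF. You could obtain a beautiful map with nothing at the position you care about. Your fermentative growth conditions should stay as they are.

1. Sonicate 15 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. That amount of reductant is compatible with keeping FdhF in air.
2. Remove debris at 4,000g for 15 minutes, then collect membranes at 100,000g for an hour.
3. Solubilise for an hour in 0.5% LMNG. Include 0.005% in every subsequent buffer.
4. Bind to nickel resin and wash, both at 50 mM imidazole. Your tag should elute between about 70 and 300 mM.
5. Run gel filtration in imidazole-free buffer. Choose the first of the two main species, since the second is missing HycC and HycD.
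6. Pool fractions in which an 80 kDa band travels with the Hyc subunits, and have mass spectrometry verify that it is FdhF. Peak shape and hydrogenase activity cannot tell you this.
7. Measure the yield before thawing more cells, then freeze grids in air.

Only some particles will carry FdhF, so allow for that during collection and classification. Look for it against HycB and HycF.

The price is about a 20-fold drop in hydrogen uptake, apparent damage to the [NiFe] site and proximal cluster, and loss of the membrane arm from some particles. Present the structure as air-exposed and interpret those regions carefully. Save the tent for active-site work.

This advice rests on a single laboratory's experience. You can check it by taking a portion of the same cells through the tent and comparing FdhF-to-HycE band ratios.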